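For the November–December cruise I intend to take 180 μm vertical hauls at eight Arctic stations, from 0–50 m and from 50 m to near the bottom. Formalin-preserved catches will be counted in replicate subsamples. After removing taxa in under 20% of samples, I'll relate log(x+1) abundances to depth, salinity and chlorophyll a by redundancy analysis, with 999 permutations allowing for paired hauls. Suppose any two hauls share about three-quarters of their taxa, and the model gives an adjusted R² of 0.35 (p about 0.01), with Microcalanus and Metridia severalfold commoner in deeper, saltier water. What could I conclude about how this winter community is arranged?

Your two hauls filter different volumes, so counts need expressing per cubic metre, and the deep net must close at 50 m. Otherwise a longer tow alone could produce a severalfold excess. With those routine steps, clogging is unlikely to create one in clear winter water.

The mesh loses nauplii and the smallest Microcalanus stages, while towing and formalin destroy some gelatinous animals. Copepods preserve well, however, and both layers get the same treatment. Mesh selection would need a large excess of tiny stages near the surface to cancel the contrast, and would hardly explain the larger Metridia too. Mainly, it limits your description to the animals retained.

Depth and salinity will probably covary strongly, so you cannot credit either separately, and chlorophyll will probably be too low to say much.

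You could conclude that the winter mesozooplankton is a largely shared set of taxa whose abundances are structured by depth and associated water mass, with Microcalanus and Metridia concentrated in deeper, saltier water. The predictors account for about 35% of the variation in transformed abundances. The layers differ more in abundance than in membership, although dropping rare taxa raises the overlap and may hide deep specialists. This is an association, and two layers cannot locate a sharp boundary.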